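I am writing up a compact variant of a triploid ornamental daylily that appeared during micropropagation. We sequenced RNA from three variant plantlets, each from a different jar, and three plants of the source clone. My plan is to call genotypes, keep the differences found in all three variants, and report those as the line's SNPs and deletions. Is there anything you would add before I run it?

Keep that filter for point markers, then exclude those found in related cultivars and validate the rest in fresh plants. Change it for deletions. Different jars can contain different lineages or chimeras, so a deletion carried by most of the line could be missing from one sample and vanish from your paper. Pooling would blur it as well.

1. List sites heterozygous in all source plants, each with at least 11 reads and six per allele.

2. Test each variant plantlet against that list independently. Find well-covered runs of allele loss spanning neighboring genes, using differences among source plants as background.

3. Check that residual heterozygous sites trend from thirds toward halves. Allow partial loss: a single-copy allele deleted in a share f of cells has a fraction near (1−f)/(3−f).

4. Report both shared and single-plantlet regions.

5. Genotype two sites per region in DNA from dozens of plantlets, several organs each, and the source clone. Take prevalence from this survey.

Measure copy number before calling any region a deletion, and describe its endpoints as approximate.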